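Does a steady reading mean that nothing is happening? In the worm *C. elegans*, scavenger cells collect a fluorescent peptide secreted by neurons. Stimulate a few of those neurons and they dim, yet the scavengers may look just as before, probably because they also collect from unstimulated neurons and digest what they take up.

Or take mice with Fabry disease, which store a lipid called Gb3. In kidney, enzyme treatment removes the non-hydroxylated forms but hardly affects the rest, and nobody knows why. Add them together and treatment differences shrink. In each case, the responding part is measured along with something that doesn't follow it.

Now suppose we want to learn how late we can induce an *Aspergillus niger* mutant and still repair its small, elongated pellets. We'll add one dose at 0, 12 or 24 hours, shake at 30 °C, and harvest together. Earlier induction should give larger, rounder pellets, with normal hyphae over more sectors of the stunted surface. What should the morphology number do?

Again we have one reading with several contributors, so a change in one can be swallowed by another. This number is approximately solidity over aspect ratio, raised to the power 1.5. Aspect ratio is our responsive lipid. But solidity does more than sit still like the resistant lipid: local outgrowth leaves bays in the outline and drives it down. Imagine aspect ratio going from 1.40 to 1.20, and solidity from 0.91 to 0.78. Both pellets score 0.52, and we'd decide that timing is irrelevant.

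Across doses, patchy recovery can flatten the score in this way, so suspect it across induction times too. Plot the components separately to find out. Rank the schedules by closeness to the parent in diameter, aspect ratio and pelleted percentage. And when solidity drifts away from the parent's, look at the pellet edges before you call that damage.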